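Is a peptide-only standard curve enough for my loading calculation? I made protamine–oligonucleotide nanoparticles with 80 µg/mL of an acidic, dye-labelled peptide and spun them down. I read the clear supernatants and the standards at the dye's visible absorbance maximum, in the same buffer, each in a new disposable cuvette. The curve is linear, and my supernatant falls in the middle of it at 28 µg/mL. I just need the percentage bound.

Your readings arise because bound peptide leaves with the pellet, while free peptide stays in solution and absorbs light in proportion to its concentration. Leftover protamine and unlabelled oligonucleotide contribute essentially no visible absorbance, and a clear supernatant scatters little.

Peptide-only standards can mislead when this measurement is made by reversed-phase HPLC. There, some acidic peptide can stay in the system and elute with the next injection, especially if protamine is lacking. Standards and supernatants then respond differently, which is the reason for adding protamine to both.

You read each solution in a fresh cuvette, however. There is no column or shared flow path to hold peptide back and pass it into the next measurement, so that reason for adding protamine does not apply.

Use your curve as it stands, with the usual buffer blank. Loading is 100 × (1 − free/applied concentration), which gives 100 × (1 − 28/80) = 65%. Repeat the calculation for independently prepared batches and report their mean and spread.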